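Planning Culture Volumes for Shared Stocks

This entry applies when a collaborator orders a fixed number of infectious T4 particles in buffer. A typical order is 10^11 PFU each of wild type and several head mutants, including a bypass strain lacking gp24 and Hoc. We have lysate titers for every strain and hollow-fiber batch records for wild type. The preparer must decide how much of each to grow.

Plan the strain lacking gp24 and Hoc around size exclusion, and size its culture from its own recovery.

1. Run an aliquot through Sepharose 4B by gravity in the shipping buffer, collecting the void-volume peak. Hollow fiber can inactivate this double mutant, although Hoc otherwise matters little for stability, so wild-type records could leave the order short.
2. Titer in replicate and calculate R = (product titer × product volume)/(load titer × load volume). Totals distinguish dilution from loss.
3. Grow at least (PFU ordered)/(lysate titer × R), plus a reserve. Split it across runs to avoid overloading the column.
4. Pump a mutant only after repeated pilots beside wild type, at production pressure, flow and passes, yield enough. Evidence is slight, and no safe pressure is known.
5. In those pilots, count total phage before and after exchange and concentration, and in the permeate, a rinse and a time-matched unpumped aliquot. These separate leakage, holdup and buffer effects from probable mechanical damage.
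6. Store cool near neutral pH and retiter before shipping, because bypass stocks can decline.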